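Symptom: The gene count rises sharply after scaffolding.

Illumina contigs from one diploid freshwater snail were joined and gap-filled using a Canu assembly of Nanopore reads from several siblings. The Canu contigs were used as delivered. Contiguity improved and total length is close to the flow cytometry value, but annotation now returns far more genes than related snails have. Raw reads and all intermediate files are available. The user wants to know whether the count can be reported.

Likely cause: The guide holds alleles as separate contigs, and joining and gap filling have copied them into the result. Clean starting contigs offer no protection. With a heavily redundant guide, many or most complete BUSCOs can appear duplicated. Agreement with flow cytometry does not clear the assembly, because that value includes repeats that never assembled.

Diagnosis:

1. Run BUSCO on the Illumina contigs, the guide and each intermediate to find where copies enter. Duplicates that nearly always come in pairs suggest haplotypes. Carryover is poorly characterized across pipelines, so measure yours.
2. Run BUSCO on the predicted proteins, with one isoform per locus. Genome mode can understate the problem.
3. Drop scaffolds under 250 bp and compare total length with a k-mer estimate from the single snail. Sibling pools can inflate that estimate.
4. Label BUSCOs as duplicated or single-copy in the suspect scaffolds. Map raw reads to a nonredundant assembly, such as the original contigs if they pass, and obtain each gene's mean depth with and without alignments of mapping quality zero.
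5. Divide the duplicated group's median depth by the single-copy group's. About one indicates artifacts, while about two supports real copies collapsed in the smaller assembly. Compare the distributions with a one-sided Kolmogorov-Smirnov test.
6. Confirm sensitivity where a control exists. In XY species, X-linked genes should have half the autosomal depth in males and equal depth in females. Hermaphroditic snails lack this control.

Remedy: Rebuild the guide from one animal and keep one pseudo-haplotype. Even that can contain extra alleles, so examine its BUSCO duplication, half-depth regions and length against the k-mer estimate. Apply Purge Haplotigs if indicated and check again. Then scaffold afresh from the original contigs and reannotate, retaining duplicates that depth supports.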